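An immunologist who finds no killer T cells against a tumor antigen ten days after vaccination may discard a good candidate. That date suits the response to the vaccine's viral carrier. Responses to the body's own antigens can keep growing for weeks, possibly because they start from very few cells.

A reproductive biologist can be similarly misled. The signal LIF normally triggers embryo attachment on day four of mouse pregnancy. In certain mutants with a weak progesterone response, injecting it that day achieves nothing, but it works on day five, when the uterus has caught up. Both workers have borrowed a timetable from something faster.

**Exercise**

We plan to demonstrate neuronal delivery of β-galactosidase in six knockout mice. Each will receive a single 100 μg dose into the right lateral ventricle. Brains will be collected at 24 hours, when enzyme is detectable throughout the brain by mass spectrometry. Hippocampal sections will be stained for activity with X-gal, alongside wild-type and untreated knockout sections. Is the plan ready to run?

**Solution**

The collection time comes from one measurement and is applied to another. If the second develops more slowly, it will read as negative even when everything is working. Bulk spread corresponds to the prompt antiviral response or the normal uterus, and accumulation in neurons to their late counterparts. Staining at 24 hours will be mainly perivascular, so an effective dose could be rejected. Unlike the uterine case, however, this one calls for moving the observation while leaving the injection alone.

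The plan needs a new date, because neuronal activity appears well after the enzyme has spread through the brain. Collect at 48 hours, the earliest time known to work. Since the evidence on timing is limited, put any extra mice at 72 to 96 hours. Keep both controls, and score neuronal layers, including CA3, apart from vessels. Treat purely vascular staining as a reason to sample later.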